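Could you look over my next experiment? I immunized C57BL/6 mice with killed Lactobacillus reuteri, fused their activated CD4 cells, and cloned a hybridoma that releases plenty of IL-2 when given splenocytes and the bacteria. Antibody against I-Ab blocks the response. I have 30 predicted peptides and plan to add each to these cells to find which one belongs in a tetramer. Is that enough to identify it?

Yes, provided its epitope is among your candidates. Priming with peptides first helps when you screen bulk T cells, where a response to whole bacteria may leave each specificity too rare to detect. Your hybridoma is cloned, so its cells share one receptor, and it already recognizes processed bacteria.

Culture it with splenocytes and each peptide, including medium, irrelevant peptide and killed bacteria as controls. Measure IL-2 the next day and titrate any hit. If only bacteria work, widen the candidate list. Check the finished tetramer in colonized and sham-treated mice.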